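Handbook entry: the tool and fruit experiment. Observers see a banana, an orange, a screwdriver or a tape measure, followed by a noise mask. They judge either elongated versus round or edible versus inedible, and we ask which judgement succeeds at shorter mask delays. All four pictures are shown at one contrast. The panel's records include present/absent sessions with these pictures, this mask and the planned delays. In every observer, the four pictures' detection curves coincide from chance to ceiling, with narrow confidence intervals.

Use the standard calibration and comparison for this experiment. Shared settings cause trouble when the mask hides certain pictures better and one judgement puts those pictures under the same answer, since an apparently empty trial then hints at what to say. The panel's records show that these pictures are equally detectable at the delays we use. An unseen picture is therefore equally likely to belong to either category in both tasks, and no picture needs adjusting.

1. Keep the recorded contrast, mask and viewing distance for both judgements. These are the conditions to which the detection records apply.
2. Give equal practice on the two tasks, beginning with unmasked pictures. This keeps uncertainty about the categories or keys from being counted as perceptual error.
3. Use average accuracy in a short calibration run to select common delays from the planned range. Both tasks should be above chance and below ceiling, because a difference cannot show at either extreme.
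4. Present each picture equally often at each delay, in random order. Observers then gain nothing from favouring an answer or anticipating the next trial.
5. Alternate the tasks in blocks, and counterbalance the starting task and key assignments across observers. This spreads learning, fatigue and hand preference evenly.
6. Fit accuracy against delay for each observer and task, and read off the delay giving 75% correct. Check the fit against the raw points, since a rising curve is unsuitable if performance dips at middle delays.
7. Report the mean within-observer difference between those thresholds, with a confidence interval. Pairing removes much of the variation in overall sensitivity between people.
8. Describe a reliable difference as one judgement needing less viewing time for these pictures. The tasks may rely on different visual features, so a claim about shape and meaning in general would need a wider picture set.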